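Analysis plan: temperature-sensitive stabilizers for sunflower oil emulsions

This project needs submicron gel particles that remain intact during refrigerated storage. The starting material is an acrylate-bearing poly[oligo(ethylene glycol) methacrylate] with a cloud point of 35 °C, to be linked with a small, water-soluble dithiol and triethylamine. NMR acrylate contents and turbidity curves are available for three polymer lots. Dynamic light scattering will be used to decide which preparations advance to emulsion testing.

Eligible batches will be made by precipitating polymer, dithiol and amine together from tetrahydrofuran (THF). Heating them in water can produce equally small aggregates without effective crosslinking, probably because the collapsing chains leave the reagents behind.

Each lot will be dissolved at 0.5 mg/mL in THF with 0.5 mol of dithiol per mole of acrylate and catalytic triethylamine. The fresh mixture will be dripped into three volumes of vigorously stirred, salt-free water at 70 °C and held there for two hours, vented in a fume hood.

The primary endpoint is survival on cooling. Diameter and scattering intensity will be recorded hot, at 15 °C, and hot again. Reversible swelling counts as a pass, and scattering near background counts as a failure. Hot diameter alone will not qualify a batch.

Failures will trigger a repeat acrylate assay and adjustment of the dithiol and catalyst loadings. Passing batches will be examined for clustering by cryogenic electron microscopy where available. Because support for these conditions is limited to one copolymer, every lot will be checked separately.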